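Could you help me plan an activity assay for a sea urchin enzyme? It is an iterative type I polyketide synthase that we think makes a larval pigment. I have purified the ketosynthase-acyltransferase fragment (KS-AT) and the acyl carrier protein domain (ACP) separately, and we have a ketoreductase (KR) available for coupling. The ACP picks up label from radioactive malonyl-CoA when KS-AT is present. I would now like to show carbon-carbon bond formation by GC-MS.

Run your first assay with two carriers in parallel: the urchin ACP and *E. coli* holo-ACP. An ACP cut from its synthase can load normally yet give no product with its own active KS, even after you change linkers and conditions. The bacterial carrier may succeed, possibly because it evolved to find separate partners. Evidence for this rescue is limited to one bird enzyme, so treat it as a cheap precaution.

1. Check phosphopantetheinylation by mass spectrometry and match the holo concentrations.
2. Verify KS priming and loading of both carriers. Include a no-AT control, since some ACPs malonylate themselves. If necessary, prepare acetyl-ACP and malonyl-ACP from apo-ACP with Sfp and the matching acyl-CoA.
3. Combine 100 µM carrier, 5 µM KS-AT, 5 µM KR, 50 µM each of acetyl-CoA and malonyl-CoA, and 4 mM NADPH in 50 mM phosphate, pH 7.5, with 1 mM DTT and 10% glycerol.
4. Leave 50 µL at room temperature for three hours.
5. Release bound product with 0.35 M KOH at 65 °C for 20 minutes. Acidify, extract with ethyl acetate, dry and silylate.
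6. Identify 3-hydroxybutyrate against a standard. Search for longer products too, because a nonreducing pigment synthase may extend the diketide before the KR reaches it.
7. Confirm that omitting KS-AT or adding cerulenin suppresses product. Use a KS active-site cysteine-to-alanine mutant to control for host synthases.

Product with only the bacterial carrier means that your KS is competent and points to the excised ACP as the problem. Two blanks are inconclusive. In that event, check that the KR reduces each acetoacetyl-ACP and consider keeping the ACP tethered. Also try the intact synthase, because the KS fragment itself may be at fault.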